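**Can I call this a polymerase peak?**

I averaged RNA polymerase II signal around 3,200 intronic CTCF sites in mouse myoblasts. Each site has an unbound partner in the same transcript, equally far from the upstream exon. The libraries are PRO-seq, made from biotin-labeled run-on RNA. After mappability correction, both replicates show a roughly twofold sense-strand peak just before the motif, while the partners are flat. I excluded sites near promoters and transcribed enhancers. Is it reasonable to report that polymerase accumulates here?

**Best answer:** Your reads come from nascent RNA, and that makes the straightforward reading reasonable.

A peak of this size would need more scrutiny in ChIP-seq. There, the library is made from fragmented chromatin, and CTCF sites can yield extra DNA before any antibody is added, probably because they are accessible. Unbound partners need not share that property, so you would have to compare ChIP reads per input read at both sets of sites.

PRO-seq locates engaged polymerases by the labeled nucleotide they add to their transcripts. It does not depend on recovering sheared chromatin, so that source of extra reads is absent and you have no need for a chromatin input library.

Go ahead with your analysis. Plot sense-strand RNA 3′ ends at bound and unbound positions, show the replicates separately, and get a confidence interval by resampling transcripts. As with any average, check that a handful of loci do not supply most of the signal. Then report local accumulation of engaged polymerase, consistent with pausing. Whether CTCF causes it is a separate question.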